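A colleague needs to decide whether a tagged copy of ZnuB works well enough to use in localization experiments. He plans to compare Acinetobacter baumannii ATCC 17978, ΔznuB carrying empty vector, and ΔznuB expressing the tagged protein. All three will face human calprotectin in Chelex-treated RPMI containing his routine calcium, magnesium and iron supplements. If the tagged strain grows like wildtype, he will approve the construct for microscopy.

Run this comparison with 25 µM manganese and no added zinc. Approval depends on seeing a defect repaired, so the defect must first be visible. In the proposed medium, where both metals are scarce, wildtype grows poorly along with ΔznuB, and the mutant's greater calprotectin sensitivity does not show. A completely inactive construct could therefore match wildtype and be sent on to the microscope.

Cover 0–400 µg/mL calprotectin, examine the growth curves, and scale each 10–12 hour reading to the same strain and medium without the protein.

The manganese effect is not consistent from one laboratory to another, so he should establish it with his own wildtype and empty-vector strains. At 100 µg/mL, he should compare manganese alone against neither metal, 25 µM zinc alone, and both. Manganese should pull the strains apart and zinc should bring them together. Manganese should also leave the mutant's calprotectin-free growth undiminished.

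Approve the construct if it brings growth close to wildtype under conditions in which the empty-vector mutant clearly lags.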